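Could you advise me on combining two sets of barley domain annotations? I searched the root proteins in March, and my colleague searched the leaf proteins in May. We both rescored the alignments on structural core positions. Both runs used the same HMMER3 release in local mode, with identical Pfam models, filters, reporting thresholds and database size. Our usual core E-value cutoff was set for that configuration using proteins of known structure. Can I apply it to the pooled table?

Yes, pool the tables and use your usual cutoff. Separate thresholds become necessary when rescored hits come from different search setups. In particular, wrong-superfamily hits reported by HMMER3 local tend to look more significant than those from HMMER2 glocal, so one threshold passes different fractions of them.

Your two runs share one program and configuration, and your cutoff was established for exactly that configuration. Concatenate the files, keep a column identifying the tissue, and retain every row whose core E-value is at or below the cutoff. Then carry on with the annotation.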